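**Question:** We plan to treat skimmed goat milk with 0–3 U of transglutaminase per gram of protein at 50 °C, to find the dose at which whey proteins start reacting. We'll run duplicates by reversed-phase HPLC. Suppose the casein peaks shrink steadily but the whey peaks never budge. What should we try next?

**Best answer:** Most people would blame weak enzyme, but shrinking casein peaks would show that it works.

I would ask instead whether position alone can identify anything in a sample full of new species. Whatever lands in the expected place gets the expected name. In mouse brain blots, a band near 55 kDa, possibly tau, can pass for an amyloid oligomer, yet appear in animals with no human amyloid precursor.

Your vanished casein has become new products, which could refill the whey peaks and make you set the threshold too high. In treated cow's milk, those peaks can even grow while the monomers decline, probably through co-elution. For goat milk this is a suspicion, but steady peaks cannot establish survival.

Before raising the dose, run your existing series on non-reducing 4–20% SDS-PAGE beside goat milk protein standards. Look for the lowest dose at which the whey monomer bands fade against the heated, enzyme-free control.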